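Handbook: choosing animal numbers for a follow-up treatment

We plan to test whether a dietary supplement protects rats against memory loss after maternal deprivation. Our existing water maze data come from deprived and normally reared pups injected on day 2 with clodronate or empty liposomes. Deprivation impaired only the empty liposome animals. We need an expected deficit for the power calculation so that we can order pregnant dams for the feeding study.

1. Delay the order. Empty liposomes can alter neonatal microglia, so some or all of that deficit might vanish in rats that are only fed.
2. Test this unconfirmed possibility by crossing both rearing conditions with no injection, saline, empty liposomes and clodronate. Comparing deprived-minus-normal differences between successive treatments separates procedure, vehicle and depletion.
3. Base power on a cautious estimate of the uninjected difference at the intended sex and testing age. Halving the deficit roughly quadruples the animals needed.
4. Reconsider the study if that difference's confidence interval excludes a meaningful deficit, because the supplement would have little to prevent.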